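A pulldown identifies RNA held by a chosen protein. The detergent Empigen is supposed to spare only direct or crosslinked contacts, yet one assembly, the exon junction complex, clamps around RNA so securely that even an indirectly attached subunit still recovers it. Looser associations wash away.

Sequencing tuberculosis cultures presents a similar surprise. Alkaline extraction separates DNA strands, and library preparation needs them paired. Nevertheless, cleaned GenoLyse alkaline extracts sequence well, for unknown reasons. In both cases, a treatment's reputation overstates the damage to what is actually detected.

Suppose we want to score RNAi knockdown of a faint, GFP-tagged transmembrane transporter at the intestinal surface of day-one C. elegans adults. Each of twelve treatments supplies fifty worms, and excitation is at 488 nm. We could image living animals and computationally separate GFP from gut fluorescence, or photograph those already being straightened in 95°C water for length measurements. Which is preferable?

The first option buys gentleness with extra computation, which is worthwhile only if the second erases the signal. Securely held signals often outlast their surroundings. Heat corresponds here to the detergent or alkali, and the embedded transporter to the clamped complex, although no shared mechanism is implied. Dismissing the heated worms would sacrifice usable images and leave partial knockdowns buried in background.

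Choose the heated worms. Brief fixation in 95°C water, without chemicals, nearly eliminates gut autofluorescence at 488 and 561 nm, an unexplained benefit that the analogies cannot predict. Membrane-anchored reporters generally retain brightness and position, whereas soluble ones fare poorly.

Add about 1 ml of preheated water to rinsed worms and cool promptly, piloting exposures from a few seconds to a minute. The lumen becomes rounder, and the evidence is limited, so first compare this transporter's pattern and brightness with live siblings at identical settings, including untagged worms in both preparations.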